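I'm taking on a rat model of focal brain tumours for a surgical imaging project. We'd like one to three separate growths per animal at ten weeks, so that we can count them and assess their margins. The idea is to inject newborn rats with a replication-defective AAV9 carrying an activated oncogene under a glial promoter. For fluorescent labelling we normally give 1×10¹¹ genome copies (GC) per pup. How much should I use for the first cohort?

The natural first move is to take our labelling dose and cut it tenfold or so for safety. But that dose was chosen to reach as many cells as possible, and I want only a few growths. In tamoxifen-treated P5 Cdh5-CreERT2 mice, an endothelial KRAS(G12D) AAV still produces dozens of vascular lesions and shortens survival at 1×10⁹ GC, sixtyfold below an ordinary delivery dose. It takes just 3×10⁷ GC to get about two lesions in animals that reach adulthood.

My species, gene, capsid and promoter all differ, so that number might be far off for these rats. Nor can I assume that our usual dose is safe.

I'll give small groups tenfold steps from 1×10¹¹ down to 1×10⁷ GC, with empty-vector controls, close monitoring and humane endpoints. I'll record deaths through ten weeks and count growths across whole brains, then refine the most promising dose in roughly threefold steps. The main cohort will get the dose that leaves most rats alive with one to three growths, so I'm scheduling the series first.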